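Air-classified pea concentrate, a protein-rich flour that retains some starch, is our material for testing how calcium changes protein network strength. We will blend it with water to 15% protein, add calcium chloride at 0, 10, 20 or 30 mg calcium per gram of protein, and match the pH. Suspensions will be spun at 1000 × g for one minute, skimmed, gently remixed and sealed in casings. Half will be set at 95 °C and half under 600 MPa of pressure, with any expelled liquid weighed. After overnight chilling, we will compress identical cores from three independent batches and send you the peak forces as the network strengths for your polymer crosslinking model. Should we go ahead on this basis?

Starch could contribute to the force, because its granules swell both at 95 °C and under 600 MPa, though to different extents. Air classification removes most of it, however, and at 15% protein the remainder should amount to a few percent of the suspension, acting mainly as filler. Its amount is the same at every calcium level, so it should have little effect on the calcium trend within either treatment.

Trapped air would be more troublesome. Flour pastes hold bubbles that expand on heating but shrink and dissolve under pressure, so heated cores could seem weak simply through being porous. Can I count on one minute of spinning to prevent that? The order of steps worries me, because calcium is added beforehand to a very concentrated suspension. If it bridges the proteins enough to give the paste a yield stress, small bubbles may never move. Air content would then vary with the very ingredient under study, and neither matching pH nor weighing liquid would expose it.

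The recipe supports only a suspicion. It took experiments, so far limited, to find that calcium-thickened pea pastes can hold air through such a spin, and tend to heat-set into softer gels with visible holes. Slicing a heated core at zero and at the highest calcium dose would show this quickly.

I would not go ahead with peak force as the sole measure, and I am reasonably sure that it could mislead the model. Supply the storage modulus from the linear strain range alongside hardness, with cut faces inspected for each treatment. Only when both measures fall without voids should we infer a weaker network.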